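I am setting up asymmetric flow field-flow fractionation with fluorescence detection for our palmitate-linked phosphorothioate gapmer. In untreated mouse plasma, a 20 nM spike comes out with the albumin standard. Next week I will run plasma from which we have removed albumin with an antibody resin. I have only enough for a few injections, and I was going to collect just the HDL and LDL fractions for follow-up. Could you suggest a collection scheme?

Collect the whole run, and sample the 60–80 kDa region most finely, because much of your gapmer may still be there. Its backbone binds histidine-rich glycoprotein (HRG) tightly, and this separation will hardly distinguish HRG from albumin.

Before using the sample, measure Kd for the gapmer with and without palmitate against albumin, HRG, transferrin, HDL and LDL. Measure their concentrations after depletion too, since the resin may leave some albumin or remove other proteins, and there is no compensation as in a knockout animal. Divide each binding-site concentration by Kd to get w, calculate the shares as w/(1 + Σw), and total them by fraction. HRG can score in the hundreds while the lipoproteins score in the tens, so your original scheme could discard most of the signal.

Run free probe and unconjugated controls, and check recovery, since complexes can dissociate during separation. If the peak persists, do not assume it is leftover albumin. HRG is still only a candidate, so remove it selectively and see whether adding it back restores the peak.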